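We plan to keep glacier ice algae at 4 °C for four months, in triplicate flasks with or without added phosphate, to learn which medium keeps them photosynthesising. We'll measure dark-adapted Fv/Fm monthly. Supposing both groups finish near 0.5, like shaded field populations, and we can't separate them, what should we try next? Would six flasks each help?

Before adding flasks, notice that you are scoring readiness for a process and drawing conclusions about its completion. Early steps can look healthy while later ones fail, which inflates apparent success. In Hydra, gadolinium multiplies the cups that cells use to swallow fluid, yet dye-filled vesicles don't detectably increase, possibly because cups stall or the dye goes unseen.

Your equivalent of the cup is Fv/Fm, the potential efficiency of whatever photosystem II still fluoresces. You could declare both media successful when neither is.

After months of incubation, these algae can hold 0.5 with no measurable electron transport, however well replicates agree. Add a rapid light curve at the start and at every sampling, weekly at first. Dark-adapt for at least five minutes, then run nine 20-second steps up to about 3,500 µmol photons m⁻² s⁻¹. Compare media only while transport is measurable. For samples without a curve, report just that variable fluorescence persists.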